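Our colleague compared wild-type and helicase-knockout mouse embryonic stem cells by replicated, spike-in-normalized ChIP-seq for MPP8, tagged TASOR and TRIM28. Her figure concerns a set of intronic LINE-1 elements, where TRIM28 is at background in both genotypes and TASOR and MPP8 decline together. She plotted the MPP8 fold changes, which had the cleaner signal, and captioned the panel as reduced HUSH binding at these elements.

Keep the panel and its caption. MPP8 becomes a misleading measure of HUSH where it also binds independently, chiefly at TRIM28-occupied LTR elements, because it can accumulate there while the complex is lost. Her elements lack TRIM28 in both genotypes, and the defining subunit, TASOR, falls in step with MPP8. Under those conditions MPP8 is a reasonable proxy. She can present log2(knockout/wild type) of normalized MPP8 signal as the decrease in HUSH binding at this set of elements, with no further experiment needed.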